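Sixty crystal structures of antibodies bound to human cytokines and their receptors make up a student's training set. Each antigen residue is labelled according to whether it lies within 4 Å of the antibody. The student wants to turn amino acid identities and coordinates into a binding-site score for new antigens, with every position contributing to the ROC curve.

These labels arise through two selections: folding puts a residue on the surface, and an antibody then contacts it. For amino acid a, the enrichment therefore splits as

log[p_epitope(a)/p_background(a)] = log[p_surface(a)/p_background(a)] + log[p_epitope(a)/p_surface(a)].

With all non-epitope residues as background, the first term carries the strong surface-versus-core contrast, while the second is weak. An exposed-only background drives the first term nearly to zero, although the ROC curve rewards it. Geometric exposure is an incomplete substitute for this compositional signal. Hence, retain buried residues in the background and sum the full log-odds over each position's spatial neighbours.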